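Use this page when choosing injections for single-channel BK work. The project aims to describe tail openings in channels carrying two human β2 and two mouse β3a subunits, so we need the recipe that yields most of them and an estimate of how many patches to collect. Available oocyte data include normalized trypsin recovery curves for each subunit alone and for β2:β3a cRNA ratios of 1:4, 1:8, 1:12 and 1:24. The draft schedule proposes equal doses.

1. Calibrate before adopting equal doses. They yield essentially β2-like currents, although β3a expresses well alone and inactivates faster, so most patches would contain β2-rich channels.
2. Represent β2's incorporated share by p = sQ2/(sQ2 + Q3). The factor s translates the injected quantities, Q2 and Q3, into what channels actually receive.
3. Obtain τ2 and τ3 by fitting the single-subunit curves with [1 − exp(−t/τ)]^n, checking that n is near four. This fixes a = exp(−t/τ2) and b = exp(−t/τ3).
4. Fit all four mixtures jointly to [1 − pa − (1 − p)b]^4, adjusting only s. Check that this beats segregation, p(1 − a)^4 + (1 − p)(1 − b)^4, because segregated subunits would provide no 2:2 channels.
5. Inject s times as much β3a as β2, probably fourfold or more. This makes p = 0.5 and maximizes the 2:2 fraction, 6p²(1 − p)².
6. Budget about three single-channel patches per desired channel, since that maximum is three eighths. Treat this as an estimate, because independent assembly is unproven.
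7. Keep the calibrated stocks and oocyte batch, or retitrate, because s may not carry over.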